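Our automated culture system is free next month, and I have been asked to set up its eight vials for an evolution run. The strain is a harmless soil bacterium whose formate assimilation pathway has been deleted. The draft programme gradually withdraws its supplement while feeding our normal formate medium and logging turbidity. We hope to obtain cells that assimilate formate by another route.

Eight identical feeds would stake everything on a formate level chosen for the intact pathway. A makeshift route may need several times more, so useful mutants could be diluted away and look as though they never arose.

I will find how much formate the wild type tolerates, then spread the feeds between normal and that ceiling, keeping pH constant. If growth collapses on withdrawal, I will revisit formate before enlarging or extending the run. The benefit is unproven here, and formate can be toxic, which is why I need the whole range.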